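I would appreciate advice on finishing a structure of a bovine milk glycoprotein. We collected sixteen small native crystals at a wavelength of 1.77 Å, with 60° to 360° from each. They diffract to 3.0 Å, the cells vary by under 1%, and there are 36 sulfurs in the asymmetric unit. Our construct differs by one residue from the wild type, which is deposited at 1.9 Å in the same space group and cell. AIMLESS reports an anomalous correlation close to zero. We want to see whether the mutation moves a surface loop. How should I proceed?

Your ordinary processing route is suitable. A near-zero anomalous correlation would matter if you had to obtain phases from the sulfurs. Their differences are about 1%, residual scaling errors can hide them, and it then pays to remerge with local scaling and anomalous weighting. However, you have a deposited model of almost the same protein in the same crystal form. It supplies the phases, and your question depends on mean intensities, so you have no faint anomalous signal to rescue.

1. Use POINTLESS to confirm the symmetry and index all sixteen sweeps consistently, taking the deposited structure as the reference.
2. Scale and merge in AIMLESS as usual. Examine the statistics by batch, trim frames with obvious radiation damage, and remove any crystal that clearly disagrees with the others.
3. Choose the resolution limit from the ordinary CC1/2, I/σ and completeness. The anomalous correlation need not enter this decision, and Friedel mates can be averaged.
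4. Copy the free reflection set from the wild-type data if it is available. Otherwise, choose a new one and perturb the model before refinement to reduce inherited bias.
5. Remove waters, ligands, the mutated side chain and the loop of interest from the model. Run rigid-body refinement, and turn to molecular replacement in Phaser only if that does not place it properly.
6. Continue with restrained refinement, using the higher-resolution structure for reference restraints outside the loop. Keep the B-factor model simple and monitor R-free and geometry.
7. Build the loop into the omit density, refine again, and superpose the result on the wild type using the protein core.

At 3.0 Å, a substantial backbone movement should be visible if the loop is ordered, but shifts of a few tenths of an ångström will be uncertain. Collect more data only if completeness or the density around the loop is inadequate.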